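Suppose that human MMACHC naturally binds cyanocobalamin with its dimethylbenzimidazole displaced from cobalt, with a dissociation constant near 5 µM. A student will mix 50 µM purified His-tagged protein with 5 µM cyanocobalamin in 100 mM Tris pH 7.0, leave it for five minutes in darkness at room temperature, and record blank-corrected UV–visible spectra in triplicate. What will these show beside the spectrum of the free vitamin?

The spectrum reports all the cobalamin in the cuvette, so the first step is to divide it between bound and free forms. With 50 µM protein, 5 µM vitamin and a dissociation constant of 5 µM, the binding equation gives about 4.5 µM bound, or 90%. Even if only half the protein were active, about 80% would be bound. Five minutes should suffice at these concentrations, and no separation step follows in which the complex could be lost.

Once bound, the vitamin could conceivably turn into something else. MMACHC can remove its cyanide, but this requires reducing equivalents, such as those supplied by NADPH and a flavoprotein. None are provided, and darkness prevents photolysis, so the material should remain cyanocob(III)alamin.

The position vacated by dimethylbenzimidazole could also be taken by another nitrogen ligand, such as a tag histidine or Tris, restoring a spectrum resembling the base-on form. To hide the change, that ligand would have to occupy most of the bound cobalt. This is unlikely, because the corrin sits in a protein pocket that restricts access to its lower face, and Tris is a weak ligand that is mostly protonated at pH 7. The unbound vitamin remains protected by its own base.

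At the reading itself, 5 µM vitamin gives an absorbance of roughly 0.14 at 361 nm and 0.04 at 550 nm in a 1 cm cell. Both are measurable against a matched protein blank and lie well clear of the protein's 280 nm band.

The mixture should therefore show a predominantly base-off spectrum, shifted to the blue of the free vitamin. The visible bands near 550 and 520 nm should move to roughly 530 and 500 nm, and the sharp 361 nm band should move a few nanometres lower. The remaining 10% of free vitamin will contribute at most a slight shoulder near 550 nm.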